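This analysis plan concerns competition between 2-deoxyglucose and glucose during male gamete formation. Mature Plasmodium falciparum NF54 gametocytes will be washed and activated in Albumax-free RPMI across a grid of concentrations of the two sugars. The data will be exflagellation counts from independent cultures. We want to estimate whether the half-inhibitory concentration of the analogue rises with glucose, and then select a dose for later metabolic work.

The inhibition estimates require a known glucose concentration and a stable uninhibited control, and the serum level governs both. Ten percent serum adds an estimated 500 µM glucose. Since exflagellation is half-maximal near 100 µM and maximal near 300 µM, this would erase the low end of the grid.

Eliminating serum instead makes exflagellation vary widely between experiments even at high glucose, destabilising the denominator of every inhibition value. The leading explanation is that males require another serum constituent, with physical protection by trace protein during handling the less favoured alternative. On both accounts the remedy is 0.1% serum, which gives maximal exflagellation with glucose and none in its absence.

1. All test washes and activation media will be made from glucose-free RPMI containing 10 µL human serum per 10 mL. We will report its glucose contribution as approximately 5 µM, calculated from a typical serum value.
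2. Every culture will supply three controls. Two will contain 0.1% serum, with either 11.1 mM glucose or none added. The third will contain glucose and 10% serum to define full exflagellation.
3. Samples will be washed three times in warm medium at their assigned glucose concentration. They will then be activated in that medium at room temperature, with 100 µM xanthurenic acid and the assigned analogue dose.
4. Centres will be counted at 20 minutes. Rounded males will not be scored as successes, because rounding survives glucose withdrawal.
5. A run will be accepted when the low-serum glucose control matches the reference and the control without glucose has no centres.
6. Counts will be normalised to the analogue-free sample from the same culture and glucose level. Half-inhibitory concentrations will be fitted wherever that sample gives enough centres, and a rise with glucose will be read as consistent with competition.

We will choose the follow-up dose solely from accepted runs at 0.1% serum.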